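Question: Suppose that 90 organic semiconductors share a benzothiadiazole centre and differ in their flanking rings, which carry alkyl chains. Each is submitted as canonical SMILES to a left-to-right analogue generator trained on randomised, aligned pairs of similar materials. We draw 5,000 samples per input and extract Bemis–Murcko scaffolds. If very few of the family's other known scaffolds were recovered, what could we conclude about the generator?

Model answer: This test uses just one of many ways to spell each input, chosen without regard to which part should stay fixed. Where a model learns from examples whose opening tokens usually agree, it probably treats early material as something to keep and later material as something to revise. A score can therefore reflect the spelling as well as the model's ability.

Here a canonical string is likely to begin in an alkyl chain and cross a flanking ring before reaching the centre. The generator may keep that flank while rewriting the benzothiadiazole, and any output lacking the centre cannot match a family scaffold. Recall would understate its ability, and a useful tool might be rejected. We could conclude only that it performs poorly with these strings.

A fair judgement requires inputs with the shared core written first. This can raise recall severalfold for ligands, although the evidence is narrow and may not extend to semiconductors. For a subset, shuffle the atom numbering and choose strings that open in the benzothiadiazole and finish it as early as possible. Repeat the run with the same temperature and 5,000 samples, excluding each input's own scaffold from both the recovered and known counts. If ordering was holding the generator back, core retention and recall should both rise.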